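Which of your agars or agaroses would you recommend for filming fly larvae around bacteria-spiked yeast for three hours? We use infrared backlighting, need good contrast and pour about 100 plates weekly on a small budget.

Choose LB agar, topped up to 2% with plain bacteriological agar to discourage burrowing. Apple-juice agar also works. On plain agar or agarose, larvae can stay on bacteria they would otherwise leave. This applies to Erwinia Ecc15, which seems to need nutrients from the plate to become repellent, so check your strain on both surfaces. Agarose is slightly clearer, but only worth using in the nutrient recipe if haze limits your tracking.

1. Pour 15 ml per 9 cm dish on a level bench, which uses about 53 g of Lennox LB agar powder and 7.5 g of extra agar weekly.
2. Leave out charcoal, which blocks the backlight. LB's amber tint matters little in infrared.
3. Spread the yeast thinly, because larvae disappear inside thick paste, and rest it on the plate for 30 minutes before adding them.
4. Put a diffuser over the light and an infrared-pass filter on a camera with no infrared-blocking filter.
5. Bring plates to assay temperature and treat the lids with antifog, since condensation can ruin a three-hour recording.

Film one trial plate before ordering in bulk, and go to 2.5% if larvae dig in.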